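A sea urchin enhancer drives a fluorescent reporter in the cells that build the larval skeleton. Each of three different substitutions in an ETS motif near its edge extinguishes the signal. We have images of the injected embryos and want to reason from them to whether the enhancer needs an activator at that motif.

Delete the motif's whole neighborhood and compare that with the substitutions. The reasoning follows from what each edit changes. Every substitution removes binding but leaves altered surroundings that might disable the remainder, so repetition cannot separate these effects. Deletion removes both: reduced signal supports activation, while retained signal shows that the remainder can work. In that case, invert about 50–80 bp, with and without a substitution. If both express, disruption is supported, though this test has little precedent. Deletion could also remove an opposing repressor. Therefore, before rejecting activation, especially without rescue, mutate neighbors alone and with the substitution, looking for increased or restored signal.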